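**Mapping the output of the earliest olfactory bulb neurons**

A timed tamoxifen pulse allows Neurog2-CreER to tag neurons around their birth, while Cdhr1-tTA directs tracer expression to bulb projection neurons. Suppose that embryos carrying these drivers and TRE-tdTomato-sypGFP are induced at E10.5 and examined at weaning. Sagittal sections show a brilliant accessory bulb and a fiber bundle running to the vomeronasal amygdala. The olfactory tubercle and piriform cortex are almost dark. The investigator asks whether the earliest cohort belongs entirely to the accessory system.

A visible axon requires both recombination and adequate reporter expression in that cell type. This reporter barely displays main bulb mitral axons, so a mixed cohort appears purely accessory, however many animals are examined. Transgene silencing is a possible but untested explanation.

Begin by mapping recombination across induction days with a directly Cre-dependent nuclear reporter, such as Tau-mGFP-nLacZ. Two decisive controls follow. Induce the tracing reporter at E12.5, the peak of mitral tagging: if mitral axons are undetectable even then, their earlier absence is uninformative. Next, repeat the E10.5 induction with ROSA26-TRE-mGFP, changing nothing else. Main bulb projections should now be visible alongside the accessory ones.

Compare subtypes across reporters by density (cells divided by layer length) and composition (subtype count divided by all labeled cells), remembering that bright membrane GFP fibers may conceal cell bodies. Accept a projection seen with only one reporter if it can be traced to labeled bulb neurons and does not arise from cells within the target. Accessory neurons are indeed tagged earliest, but their window overlaps that of mitral cells.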